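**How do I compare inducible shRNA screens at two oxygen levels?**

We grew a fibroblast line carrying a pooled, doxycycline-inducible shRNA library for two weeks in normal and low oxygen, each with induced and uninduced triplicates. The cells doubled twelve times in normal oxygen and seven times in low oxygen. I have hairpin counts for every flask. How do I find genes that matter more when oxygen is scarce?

**Best answer**

Most people divide each log2 fold change (LFC) by the doublings, but that assumes steady depletion. A hairpin that levels off equally in both arms would falsely look costlier in low oxygen, in every replicate.

Plot long-arm against short-arm LFCs. A straight line of slope 12/7 means division is fine. Otherwise:

1. Convert to counts per million and drop poorly covered hairpins. Average each arm's uninduced replicates to get b.
2. Estimate doublings as n = m + log2((x + 0.5)/b), where x is induced abundance and m is 12 or 7.
3. Align all six induced columns together with limma's `normalizeBetweenArrays(N, method="cyclicloess")`, giving n*.
4. Rebuild induced counts as b × 2^(n* − m), rescale to the original totals and round. Keep uninduced counts unchanged.
5. Test the interaction in DESeq2's `~ condition * exposure`. Code exposure as induced/uninduced if the replotted slope is near one, or as generations of induction if it is 12/7.

This correction is unbenchmarked and can erase real global differences, so confirm hits by growing individual knockdowns.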